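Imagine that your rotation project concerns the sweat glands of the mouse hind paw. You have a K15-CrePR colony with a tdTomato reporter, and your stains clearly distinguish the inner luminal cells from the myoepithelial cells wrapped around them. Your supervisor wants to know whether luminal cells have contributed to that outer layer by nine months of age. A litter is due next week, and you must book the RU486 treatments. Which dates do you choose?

Most of you would wait for mature glands, to avoid catching multipotent progenitors. But K15 seems to lose selectivity with age. Treat an adult, even for two days, and you label myoepithelial cells directly. They linger for months, looking just like the luminal descendants you hoped to discover.

So book daily treatment for postnatal days five through nine, at a dose piloted in pups. Then let the mice grow old. You choose the induction date for specificity, and the chase takes you to nine months.

On day 22, stain some littermates' paws for K18 and p63 and take confocal stacks. In each mouse, what fraction of red coil cells is myoepithelial? You need almost none, with luminal labeling well above vehicle controls. At nine months, entertain bipotency only if red myoepithelial cells exceed what that starting fraction and leak in separately housed, age-matched controls could explain.

Not every lab gets the same result, so test it yourselves. Induce a few adults with the same reporter and see whether both layers light up.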